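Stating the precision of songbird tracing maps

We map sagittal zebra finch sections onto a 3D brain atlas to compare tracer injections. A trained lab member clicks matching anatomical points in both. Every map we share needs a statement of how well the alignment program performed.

Most people would quote the distance between paired clicks. That can mostly measure the person, whose habitual mistakes survive repetition.

1. Slice and realistically distort the atlas, saving the true mapping G, to provide an answer key.
2. Register the slices normally, giving T, and have the person mark them blind, so that both are tested.
3. For landmark a, true slice position s and click h, report human error |G(h) − a|, program error |T(s) − G(s)| and combined error |T(h) − a|. Real birds yield only the last.
4. Flag the program's figure as optimistic, because the anatomy matches perfectly.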